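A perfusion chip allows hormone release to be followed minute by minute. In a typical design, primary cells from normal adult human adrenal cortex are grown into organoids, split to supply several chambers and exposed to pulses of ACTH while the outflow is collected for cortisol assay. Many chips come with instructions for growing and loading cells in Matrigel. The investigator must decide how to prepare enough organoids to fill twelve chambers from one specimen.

Adult adrenocortical cells have little proliferative reserve and make organoids by clustering, whatever device will later hold them. Gel probably keeps them apart, and in Matrigel they tend to grow adherently, with most lost when passaged. Grow the stock off the chip, floating in matrix-free medium on low-adhesion plates, and transfer formed organoids by passage three. Choose chambers that retain them with a mesh or trap. Other matrices remain little explored, so if the chip requires one, compare recovery with and without it using spare cells.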